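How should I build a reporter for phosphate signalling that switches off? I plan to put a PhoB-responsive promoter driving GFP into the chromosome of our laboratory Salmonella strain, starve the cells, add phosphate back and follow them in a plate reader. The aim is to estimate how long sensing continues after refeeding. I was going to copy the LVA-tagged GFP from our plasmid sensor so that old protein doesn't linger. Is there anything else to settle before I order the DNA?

Best answer: Change the reporter to mNeonGreen-ASV. In at least one Salmonella strain, LVA and AAV reporters that work on plasmids are undetectable by plate reader as single chromosomal copies, even with a strong promoter. You would then have no shutoff to time. The slower ASV tag costs mNeonGreen about 40% of its brightness, but it stays visible and halves within roughly an hour once translation stops.

That applies to rich medium, and labs get differing results, so check under your phosphate conditions. Integrate untagged, ASV and AAV versions at your site. Read three independent starved cultures of each beside nonfluorescent cells, confirming first that the untagged version is clearly visible. Add 10 µg/ml chloramphenicol and 50 µg/ml spectinomycin, then record fluorescence and OD600 every 10 minutes for three hours. The tagged-to-untagged ratio gives you the decay, which you must allow for when estimating when sensing ends.

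If AAV is clearly visible, pick whichever tag suits your timescale. If it is dark, use ASV, moving to a plasmid only if ASV is too faint or slow.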